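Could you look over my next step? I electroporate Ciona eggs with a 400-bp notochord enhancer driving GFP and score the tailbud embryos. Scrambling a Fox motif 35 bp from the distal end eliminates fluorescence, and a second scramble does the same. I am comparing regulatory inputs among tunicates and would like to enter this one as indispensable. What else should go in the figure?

Add constructs that lack the motif's whole neighborhood. Both scrambles might wreck a local protein assembly in a way that silences an otherwise capable enhancer, so their agreement cannot establish necessity.

Remove about 70 and 110 distal bases. Electroporate these beside the intact enhancer and both scrambles, with a co-electroporated marker. Score the fraction of marked embryos expressing GFP, plus its location and brightness.

Should the shortened versions also fade, you have support for activation, bearing in mind that they lack other sites too. Should either stay bright, "indispensable" is too strong.

In that event, reverse 50–80 bp around the motif in both normal and scrambled enhancers, using two sets of breakpoints. A working normal inversion and a rescued scramble favor local disruption. Nobody knows how common such rescue is.

Don't discard Fox input yet, particularly without rescue, because the cut may have removed an opposing repressor too. Mutate flanking sites alone and with a scramble, looking for stronger or recovered fluorescence. Keep your claim to the reporter until the genomic copy has been edited.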